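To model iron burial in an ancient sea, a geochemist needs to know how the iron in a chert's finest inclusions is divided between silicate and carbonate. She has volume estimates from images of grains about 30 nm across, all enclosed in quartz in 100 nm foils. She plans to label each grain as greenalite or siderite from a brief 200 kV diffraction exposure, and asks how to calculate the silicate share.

The share is f = cG·VG/(cG·VG + cS·VS), where V is summed grain volume, c is iron mass per unit mineral volume, and G and S denote greenalite and siderite. Every wrong label moves volume between these terms.

Those labels come from electrons crossing 30 nm of mineral and 70 nm of quartz. Successive scattering adds reciprocal lattice vectors, so spots occur at g(mineral), g(quartz) and g(mineral) ± g(quartz). Discarding quartz positions leaves the combinations, which can mimic mineral reflections. Removing quartz's periodicity leaves only g(mineral).

The beam can accomplish this, since quartz disorders before either mineral at 200–300 kV. No threshold dose is established, so she should verify this on a sacrificial grain. After saving a starting pattern, she should irradiate each selected area, avoiding full focus, until quartz yields only a halo near 4 Å. She then indexes the spots that persisted, using d = 1/|g|.

A grain enters VG if it shows, edge-on, both 7.2 Å planes and the roughly 23 Å superlattice. It enters VS if its angles and spacings fit siderite (3.59, 2.79, 2.35 and 1.73 Å). Unassigned volume should be reported alongside f.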